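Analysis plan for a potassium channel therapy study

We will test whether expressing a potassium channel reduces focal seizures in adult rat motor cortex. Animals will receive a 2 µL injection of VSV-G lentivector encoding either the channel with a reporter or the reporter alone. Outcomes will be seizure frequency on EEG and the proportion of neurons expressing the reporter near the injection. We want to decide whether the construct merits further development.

Seizure counts will arise from a mixture of transduced and untransduced neurons. With vector alone, only around one neuron in three near the injection is transduced, so an effective channel could appear weak. Co-injecting hyaluronidase raises this to around one in two. We will therefore settle delivery before testing efficacy.

1. Pilot animals will be randomized to the same dose of reporter vector with or without 4 U of freshly prepared bovine testicular hyaluronidase (Type I-S), always in a total of 2 µL. The dose will not be escalated, because 20 U brings little further benefit and 40 U visibly damages neurons.

2. Injection sites will be chosen identically in both groups. The enzyme does not enlarge the transduced volume, so it cannot justify fewer sites or looser targeting.

3. A blinded observer will divide the number of reporter-positive neurons by the total number of neurons in a fixed region around each site. The animal will be the unit of analysis. Neuron density will be reported separately, so that cell loss is not concealed by the ratio.

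4. We will quantify degeneration after one day in a subset of animals, and neuron survival at the full study duration in the rest. Early degeneration with 4 U resembles that with PBS, but only in images judged by eye, and lasting safety remains to be demonstrated.

5. We will compare seizure frequency and background EEG between the pilot groups. Neither receives the channel, so this will show whether adding the enzyme moves our outcome. Acceptable differences and the minimum useful gain will be fixed beforehand.

If the enzyme delivers that gain without neuron loss or a shift in the EEG measures, both arms of the efficacy study will receive 4 U. If it fails any criterion, both will receive vector without it.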